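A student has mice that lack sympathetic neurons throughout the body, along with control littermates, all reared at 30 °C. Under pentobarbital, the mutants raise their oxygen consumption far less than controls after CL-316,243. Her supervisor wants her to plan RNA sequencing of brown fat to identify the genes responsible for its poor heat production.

**What must she establish before sequencing?**

She must show that the fat is defective. Anesthetized mice without sympathetic nerves can respond poorly despite normal fat, probably through inadequate oxygen delivery, although that explanation is untested.

**How should she remeasure them?**

She should record them awake at 33 °C: acclimate for 90 minutes, inject saline to gauge handling, let expenditure settle, then give CL (1 mg/kg subcutaneously) and compare sustained rises above baseline.

**What would justify sequencing the fat?**

A deficit confirmed by respirometry of freshly digested brown fat would. Normal respiration, depot mass and thermogenic proteins point elsewhere.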